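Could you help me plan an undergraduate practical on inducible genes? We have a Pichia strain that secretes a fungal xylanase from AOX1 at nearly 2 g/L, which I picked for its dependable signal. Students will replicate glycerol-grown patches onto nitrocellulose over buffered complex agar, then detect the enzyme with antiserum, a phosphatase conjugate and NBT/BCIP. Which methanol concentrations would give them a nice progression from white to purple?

The most useful change is to give the students a weak secretor. Your strain may be as purple with no methanol as with 1%. The likely reason is that AOX1 becomes partly active once cells leave glycerol, and a small share of such a large output, collected for hours, saturates the stain. If the zero plate is already dark, lower doses cannot create a gradient. This expectation rests on limited visual evidence, so rehearse the practical as follows.

1. Obtain an AOX1 strain that secretes tens of milligrams per liter, ideally of the same xylanase. Patch it on glycerol beside your strong strain and an empty-vector strain.
2. Replicate all three onto membranes over 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Put the zero plates in a separate incubator so that vapor cannot induce them.
3. Wash away the cells before adding antibody, since yeast phosphatases also convert NBT/BCIP.
4. Develop every xylanase membrane for the same time, watching closely because color can appear within 30 seconds. If the weak strain makes another antigen, time that set separately.
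5. Treat the empty-vector strain as the negative control, and expect the strong strain to be dark throughout. If the empty-vector patches also stain, look for residual phosphatase or nonspecific antibody binding.
6. Choose the class doses from the weak strain's response. Look for the transition at roughly 0.05–0.2%, with clear staining around 0.2–0.3%.
7. Check any equally dark conditions by Western blotting serial dilutions of supernatants from cultures of matched density.

If you can only use your present strain, have the students measure diluted supernatants. A shorter incubation or a repressing glucose plate might also give contrast, but try either yourself before building a lesson around it.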